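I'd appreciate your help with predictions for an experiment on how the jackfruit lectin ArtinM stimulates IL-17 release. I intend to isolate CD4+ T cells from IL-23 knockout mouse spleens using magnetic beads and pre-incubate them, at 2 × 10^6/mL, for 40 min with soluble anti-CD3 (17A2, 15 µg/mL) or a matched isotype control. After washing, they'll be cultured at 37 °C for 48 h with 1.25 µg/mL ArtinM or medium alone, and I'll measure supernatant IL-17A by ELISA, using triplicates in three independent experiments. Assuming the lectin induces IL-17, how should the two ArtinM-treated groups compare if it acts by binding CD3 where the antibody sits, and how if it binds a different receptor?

The ELISA reports IL-17A accumulated over 48 h, so it reflects the number of responding cells and their output, and only indirectly lectin binding. The useful question is what the antibody would do if ArtinM never touched its epitope.

One possibility is general damage or suppression. To mimic blockade, this would have to disable a large share of the responders. A 40 min exposure to soluble antibody followed by washing is unlikely to do so in purified CD4+ cells, because few Fc receptor-bearing cells remain to provide the cross-linking that drives strong activation and subsequent death or unresponsiveness. A narrower effect is more credible: bound antibody can lower surface CD3, weakening signals from another receptor that relies on that complex. Pre-incubating cold limits this initially, although some internalisation will follow in culture.

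Conversely, anti-CD3 could itself induce IL-17A and hide a block. Without immobilisation or costimulation, that signal should be small, and the anti-CD3 wells given medium alone measure it directly. Washing removes free antibody but leaves bound antibody in place during early lectin stimulation. Subsequent dissociation and receptor turnover could make inhibition incomplete.

If ArtinM acts at or beside the 17A2 site, the anti-CD3 group should therefore release clearly less IL-17A than the isotype group, though not necessarily as little as medium alone. If it acts through a different, independently signalling receptor, the two ArtinM groups should be similar, with both above their medium controls. A reduction would support CD3 involvement, while establishing that the lectin occupies the same site would additionally require a binding competition assay in the cold.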